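Within a day, a potent transcription factor can start mouse stem cells differentiating. Those cells then divide slowly and die more often, while their neighbours multiply. A pooled screen harvested days later loses its strongest hits.

Likewise, a box of moist feed for insect larvae can overheat midway through rearing, yet match the other boxes at harvest. In both cases, the evidence fades while the experiment continues.

**Exercise.**

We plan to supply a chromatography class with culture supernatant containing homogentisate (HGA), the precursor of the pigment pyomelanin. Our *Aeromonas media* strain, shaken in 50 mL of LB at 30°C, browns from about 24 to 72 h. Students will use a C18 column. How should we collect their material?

**Solution.** We want an intermediate from a process that keeps running, and intermediates can vanish before the end. Like the lost cells and the heat, free HGA disappears, probably by oxidizing into products that go on polymerizing. The darkest flask would probably give the class no HGA peak.

Harvest when browning first shows, here near 24 h. Expect very little HGA 12 h before or after, although that timing rests mainly on one strain. Spin at 16,000 × g for 10 min, add 100 µL of glacial acetic acid per mL of supernatant, spin again, and store at −20°C. Check one aliquot against a standard before class.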